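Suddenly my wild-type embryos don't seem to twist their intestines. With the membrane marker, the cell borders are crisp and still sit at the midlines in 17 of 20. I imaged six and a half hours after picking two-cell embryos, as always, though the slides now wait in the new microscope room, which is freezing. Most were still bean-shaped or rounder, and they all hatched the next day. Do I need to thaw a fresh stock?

No, your embryos are most likely just too young because the cold room has slowed them down. At 20°C, six and a half hours after the two-cell stage should put them at roughly comma to 1.5-fold. Yours were bean-shaped or rounder, when borders at the midline are expected, and their hatching is reassuring.

Keep the next slides in a humid box in a 20°C incubator until just before imaging, and choose embryos by shape instead of by the clock. Score at the stage where you normally see the twist, and follow a few through 1.5-fold towards twofold, taking a stack every 15 to 20 minutes until twitching interferes.

To confirm the cause, split one batch between the incubator and the microscope room. The cold embryos should rotate later, but at the same body stage. Leave a thermometer beside the slides, since development at 15°C takes roughly one and a half times as long as at 20°C, or a little more, which could add three hours or so to your wait.

I would only thaw a fresh stock if embryos kept at 20°C still show no rotation as they approach twofold. Also recheck the stages of any mutants scored since the move, as the same delay could have made them look defective.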